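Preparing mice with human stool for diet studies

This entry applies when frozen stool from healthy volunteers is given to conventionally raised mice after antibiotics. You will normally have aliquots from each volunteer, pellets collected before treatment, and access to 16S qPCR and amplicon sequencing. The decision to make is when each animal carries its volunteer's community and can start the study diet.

A hasty sign-off based on restored 16S copies can label a mouse as humanised when its own bacteria have simply regrown. Load can recover within about four days of stopping antibiotics with no transfer at all.

1. Sequence the inocula and baseline pellets, because you must know what distinguishes the two sources.
2. Include untreated and antibiotics-only mice. They show the native community and its unaided recovery.
3. Pilot each donor and recipient combination for four weeks. Even between mouse colonies, gavage can succeed in one direction and fail in the other despite antibiotics. Co-housing is not an established remedy.
4. After antibiotics and a day of plain water, gavage on two consecutive days. Pairing with live Taconic donors makes depleted Jackson mice donor-like in about a day, but frozen human stool offers no such route.
5. Allow at least a week. Gavaged communities assemble gradually, so an earlier diet acts on an incomplete one. This timing comes from mouse donors, so use your pilot to check it for human material.
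6. Define markers from untreated samples by adding the log2 donor-to-recipient abundance fold change to the log2 prevalence ratio. With adjusted differential-abundance P below 0.05, use scores above 4 for donor markers and below −4 for native ones. This requires replicate samples and favours variants that differ both strongly and consistently.
7. Count both marker sets in every recipient. Look for donor markers approaching donor counts and few native ones. Some human taxa colonise mice poorly, so record what is missing.
8. Compare unweighted UniFrac distances to donor samples and concurrent untreated mice as a whole-community check. A nonsignificant difference does not establish equivalence.
9. Start the diet once composition is verified, and sample weekly, since native bacteria can return.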